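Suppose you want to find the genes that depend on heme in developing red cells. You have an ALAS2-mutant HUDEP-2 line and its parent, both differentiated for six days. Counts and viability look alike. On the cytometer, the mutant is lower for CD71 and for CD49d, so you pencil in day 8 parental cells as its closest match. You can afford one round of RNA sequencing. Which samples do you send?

Send nothing until you have looked at the cells. Your choice of day 8 assumes that the mutant is ahead, but heme-deficient, iron-loaded erythroblasts can lose both markers while lagging behind. Doesn't CD49d back up CD71? No, because one disturbance may move both, and it will do so in every replicate.

So stain cytospins with May-Grünwald-Giemsa, hide the labels, and stage by nuclear condensation and cell size. Color misleads when hemoglobin is scarce. Check iron with Prussian blue and a labile iron probe. Then differentiate the mutant with 1 mM 5-aminolevulinic acid, which bypasses ALAS2. More heme, more mature forms and fewer ring sideroblasts support a lag caused by heme deficiency.

If the mutant lags, your control must be younger. Try parental cells at day 4.5, confirm that they look no more mature than the mutant, and sequence both without sorting on those markers. A transcript that stays low is unlikely to reflect delay alone. The evidence for this reversal is narrow, so let your own slides decide.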